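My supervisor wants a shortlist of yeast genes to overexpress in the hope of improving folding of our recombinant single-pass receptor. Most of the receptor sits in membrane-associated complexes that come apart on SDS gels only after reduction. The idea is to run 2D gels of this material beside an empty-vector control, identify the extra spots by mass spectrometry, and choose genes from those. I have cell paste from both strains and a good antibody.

I should keep detergent out of lysis and washing, and put the membranes straight into complete reducing focusing buffer. The shortlist can only include proteins that reach the gel. A Triton X-100 cleanup can enlarge membrane-anchored aggregates until that buffer no longer dissolves them, which could leave the receptor and its trapped partners at the bottom of the tube. I would then be choosing genes from whatever remained.

For each strain, I'll break 1 g of paste in 50 mM sodium phosphate pH 7.2 with 5 mM EDTA and 1 mM PMSF. A gentle preclear, 800 × g for 5 minutes, avoids throwing out the complexes. Membranes then come down at 16,000 × g over 45 minutes at 4°C. I'll skip washing, including high salt, which might strip the large chaperones I hope to find.

Each drained pellet gets 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, with an hour of mixing at room temperature. CHAPS is acceptable at this point, and DTT has to be present. Another 45 minutes at 16,000 × g, now at 20°C, gives the supernatant to focus, with ampholytes added to 0.5%.

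Before cutting any spots, I'll boil the leftover pellet in 4% SDS plus DTT and immunoblot the same percentage of both fractions. Dividing the supernatant signal by the combined signal tells me how much receptor I extracted. That check matters because the evidence behind this approach is qualitative and covers very few proteins. An aliquot extracted without DTT and spun for the full 45 minutes will show whether release depends on reduction.

Finally, I'll blot a 2D gel to confirm focusing. Very basic partners may need non-equilibrium pH gradient electrophoresis, so a missing spot won't rule out a gene.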